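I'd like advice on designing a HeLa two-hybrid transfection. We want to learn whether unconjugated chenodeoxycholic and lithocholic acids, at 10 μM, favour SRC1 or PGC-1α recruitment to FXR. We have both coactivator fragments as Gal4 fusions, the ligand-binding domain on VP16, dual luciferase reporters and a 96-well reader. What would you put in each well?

You might expect to need a bile acid transporter, but these unconjugated compounds get in without one.

I'd think more about asking a protein to work apart from its habitual partner. A third component can complete or stabilise a binding surface, so its absence makes real binders look negative. Certain antibody fragments, for example, stain a receptor only when a drug is bound, possibly because they were selected to touch both.

Your third component is RXR, which HeLa cells probably can't provide in step with overexpressed FXR. You could wrongly conclude that neither acid recruits anything.

Cotransfect RXRα, then, even though Gal4 does the DNA binding. Without it, even potent obeticholic acid can show no PGC-1α recruitment. Try 50 ng firefly reporter, 1 ng Renilla, 5 ng VP16–FXR, 5 ng of one Gal4 fusion and about 5 ng unfused RXRα. Pilot each coactivator across RXR doses, including zero, with vehicle and strong and weak agonists at equal total DNA. Then compare your acids at the lowest dose that gives a clear, repeatable signal.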